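Can a readout stay high after its subject has gone? In neutrophils, the membrane protein CD63 serves as a sign of granule discharge. Some treatments halt discharge yet only partly lower surface CD63, probably because it has other transport routes. Ranking inhibitors by it can put them in the wrong order.

Likewise, mapping the protein MPP8 can suggest that the gene-repressing HUSH complex is accumulating where it is actually being lost, because MPP8 has other binding partners. What unites these cases is a proxy that isn't exclusive to its target.

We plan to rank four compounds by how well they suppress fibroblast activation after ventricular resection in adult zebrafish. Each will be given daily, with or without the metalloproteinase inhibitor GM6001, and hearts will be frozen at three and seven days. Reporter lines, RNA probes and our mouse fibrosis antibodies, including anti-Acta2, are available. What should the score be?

Acta2 would be our CD63 or MPP8, with other cells supplying the stray signal. The interstitial Acta2-positive cells added by GM6001 lack a col1a2 fibroblast reporter, so a compound that removed them could win without touching fibroblasts. Nor can we simply subtract them: fibroblasts in this model happen to activate without detectable acta2 induction. Acta2 counts must stay out of the activation score.

1. Use col1a2 or tcf21 reporter fish, including uninjured and vehicle groups.
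2. Exclude fli1a-positive cells, since endocardium also transcribes col1a2.
3. Rank compounds on fibroblast abundance and on postnb and fn1a/b expression within fibroblasts.
4. If staining Acta2, score about 650 cells per heart for reporter overlap, omitting vessel-associated cells.
5. Record Acta2-only cells as unidentified, never as "myofibroblast-like".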